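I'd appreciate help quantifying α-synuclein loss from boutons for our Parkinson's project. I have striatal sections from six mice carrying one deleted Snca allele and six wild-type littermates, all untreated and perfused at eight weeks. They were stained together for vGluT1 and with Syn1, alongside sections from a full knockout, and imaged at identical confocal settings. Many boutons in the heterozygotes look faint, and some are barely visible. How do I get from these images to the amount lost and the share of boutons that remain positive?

You can do the whole analysis with your Syn1 images. Faint Syn1 staining becomes ambiguous in tissue where α-synuclein is aggregating, since the binding site at residues 91–99 may be concealed while the protein is still there. In such tissue, you would confirm the decline with an antibody to the C-terminus. Your animals are young, untreated and missing one gene copy. They simply make less of the normal protein, so there is no reason to expect aggregates or to add another antibody.

1. Code the files so that you are blind to genotype, and check that the signal is not saturated.
2. Draw bouton masks from the vGluT1 channel only. Using the Syn1 channel would discard the faintest boutons and understate the reduction.
3. Subtract background and record the mean Syn1 intensity inside each mask.
4. Count boutons per unit area to see whether their number also differs between genotypes.
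5. Derive a positivity cutoff from the full knockout, such as the 99th percentile of its bouton intensities, and apply it unchanged to both groups.
6. Reduce the data to one mean intensity, one positive fraction and one density per mouse. Your sample size is six per genotype.
7. Calculate percent loss as 100 × (1 − heterozygote mean / wild-type mean), and give a confidence interval.
8. Repeat the positive count with somewhat higher and lower cutoffs to see how much it depends on that choice.

Make intensity your headline result, and read its decline as less α-synuclein per bouton. Present the positive fraction second, because a moderate reduction can move many boutons across a cutoff. Describe those boutons as below the detection threshold, since they may still contain some protein.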